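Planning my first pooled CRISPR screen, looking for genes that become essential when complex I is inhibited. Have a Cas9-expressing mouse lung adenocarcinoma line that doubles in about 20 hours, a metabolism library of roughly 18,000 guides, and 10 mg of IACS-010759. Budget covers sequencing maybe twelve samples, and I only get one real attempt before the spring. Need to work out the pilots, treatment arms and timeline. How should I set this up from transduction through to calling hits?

I'd run vehicle against one partially inhibitory dose, with three independent transductions and about 12 doublings. Sequence three baselines, six endpoints and the plasmid pool, leaving two samples spare.

Spend three weeks on pilots. Confirm Cas9 editing above roughly 80%, establish a puromycin kill curve, and titre the virus. Test IACS-010759 from 1 nM to 10 µM over several passages, choosing a dose that lowers oxygen consumption and slows growth by 20 to 30%. Mouse cells can be less sensitive than human ones and may need several micromolar for a full block, so measure maximal respiration with FCCP to see how partial yours is. If you need a micromolar dose, check that it spares Ndufs3 knockout cells given pyruvate and uridine, since inhibition there is off target. Your 10 mg is ample at 1 µM but makes only about 3.5 litres at 5 µM. Keep the medium and serum lot fixed, because pyruvate strongly buffers complex I inhibition.

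Transduce 60 million cells per replicate at about 30% infection for 1,000-fold coverage. Select from day 2, then collect baselines and split into arms around day 7. Treat for about two weeks, passaging every two to three days with fresh drug and keeping at least 18 million cells per arm per replicate. Feed before the medium yellows, or you will screen for glucose starvation. Freeze backup pellets at every passage.

Amplify about 120 µg of genomic DNA per sample across parallel PCRs and aim for 10 million reads each. Check that core essential genes drop out in vehicle, then compare drug with vehicle using MAGeCK or DrugZ. Got1 is a useful expected hit. Allow ten weeks overall, plus a month for validation with individual guides.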